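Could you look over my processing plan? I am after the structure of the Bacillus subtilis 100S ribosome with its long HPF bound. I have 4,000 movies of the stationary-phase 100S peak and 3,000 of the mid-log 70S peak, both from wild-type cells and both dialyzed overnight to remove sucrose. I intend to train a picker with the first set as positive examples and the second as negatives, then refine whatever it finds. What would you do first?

First, open the mid-log micrographs and look for pairs. They may hold plenty of real 100S particles, in which case your negatives would teach the picker to reject its target. The likely reason is that a ribosome bearing an HPF dimer runs at 70S, then picks up a vacant partner after collection. That explanation is inferred and the evidence is narrow, so check your own sample.

1. Annotate dimers (D) and monomers (M) by hand in some images from each set. Calculate 2D/(2D+M) to get the paired fraction of ribosomes on each grid.
2. Verify that the pairs meet consistently through their 30S subunits.
3. Assign training labels particle by particle, whichever tube they came from.
4. Compare automated picks with your annotations. Dimers have little mass in the middle, so pick manually if boxes drift off center and classification leaves monomers behind.
5. Classify dimers from both sets jointly, tracking their origins, and merge them if the origins intermingle across classes.
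6. Refine under a soft mask around one ribosome or subunit.

Should you need a sample without dimers, prepare it from an hpf deletion strain.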